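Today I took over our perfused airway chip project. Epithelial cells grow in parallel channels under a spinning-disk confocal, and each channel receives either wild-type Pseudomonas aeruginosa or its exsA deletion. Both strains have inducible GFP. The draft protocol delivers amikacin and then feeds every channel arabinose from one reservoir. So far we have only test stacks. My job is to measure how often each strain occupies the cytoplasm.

Arabinose induction of this GFP plasmid can reduce type III secretion and cytoplasmic spread, and perfusion gives me no reason to expect otherwise. The deletion stays vacuolar either way, so the common feed could shrink our contrast.

I therefore need two labels and two reservoirs. Wild type gets a type III secretion promoter GFP reporter instead, with no inducer. The deletion cannot activate it and keeps its plasmid. After infection at a multiplicity of 10, all channels get 200 µg/mL amikacin and propidium iodide at 3 hours. Only deletion channels get 1% L-arabinose, half an hour later. I'll collect hourly stacks from 4 to 20 hours and score location, never relative brightness, in dye-excluding invaded cells.

The evidence comes from a single background and construct, so I'll first compare wild-type spread on the chip under both labels. I'll also check secretion triggered by 2 mM EGTA on a density-normalized gel, crossing plasmid presence with arabinose.

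Wild-type bacteria with the system off will be invisible. To count them, I'll fix spare channels for inside/outside antibody staining.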